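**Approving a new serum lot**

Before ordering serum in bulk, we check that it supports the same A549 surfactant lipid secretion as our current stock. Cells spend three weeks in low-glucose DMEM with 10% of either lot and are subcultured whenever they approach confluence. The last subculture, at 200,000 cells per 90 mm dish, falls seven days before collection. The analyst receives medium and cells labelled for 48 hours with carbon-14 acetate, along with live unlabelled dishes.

Three weeks would be too long if the cells spent it undivided in one vessel. Those monolayers lose secretory output and most phosphatidylglycerol synthesis, even while appearing to differentiate. Here, routine subculture prevents prolonged crowding, and collection comes a week after plating, near the secretion peak. Follow the standard analysis.

1. Stain the unlabelled cells with annexin V and propidium iodide, as in any secretion assay, because membrane from dying cells can add to the signal.
2. Extract lipids from a measured portion of medium and count them. Extraction separates the product from unused acetate.
3. Multiply lipid counts per millilitre by the medium volume, then divide by cell protein. This stops a lot that merely promotes growth from appearing to promote secretion.
4. Resolve cellular lipids by thin-layer chromatography and record both counts and proportions, since proportions can conceal a general drop in labelling.
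5. Compare replicate dishes between lots and apply the usual acceptance limits. Both groups are equally young, so a reproducible difference can be attributed to the serum.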